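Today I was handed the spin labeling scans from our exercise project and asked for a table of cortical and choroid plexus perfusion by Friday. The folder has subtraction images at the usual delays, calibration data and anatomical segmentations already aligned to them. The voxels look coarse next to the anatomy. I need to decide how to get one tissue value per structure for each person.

My reflex is to unmix just gray and white matter, but both targets touch cerebrospinal fluid, which holds label too. Leaving it out would put cortex about 10% high and plexus about 30% high. So I'll fit ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF over 5×5 windows, with p the volume fractions and plexus counted as gray, then take mGM into kinetic modeling. Those percentages rest on limited evidence, so I'll run the two-column version for comparison. I mustn't call mCSF exchange, because arteries crossing the fluid feed into it.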